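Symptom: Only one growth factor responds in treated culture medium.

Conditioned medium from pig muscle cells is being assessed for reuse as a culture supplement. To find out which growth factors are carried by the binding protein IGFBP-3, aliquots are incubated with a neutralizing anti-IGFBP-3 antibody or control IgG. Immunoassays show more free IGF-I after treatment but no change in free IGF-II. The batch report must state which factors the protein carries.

Test whether the antibody removes IGF-II from existing complexes before reporting that little is bound. An antibody may release just one of two ligands that share a binding region. Evidence for such selectivity is limited and comes from a different protein, so check this combination as follows.

1. Coat wells with IGFBP-3, block them, and load each IGF separately. Always load before adding antibody, since preventing binding does not prove release.
2. Maintain the IGF concentration for about six hours with no IgG, isotype IgG, or antibody at doses spanning that used in the medium.
3. Wash and probe with a biotinylated anti-IGF antibody and streptavidin-HRP. Confirm that bound IGF gives a clear, unsaturated signal.
4. Subtract blanks and compute the displaced fraction as 1 − (antibody signal / isotype signal).

Also confirm that each free-IGF assay tolerates the antibody and loses signal with excess binding protein.

If IGF-II is displaced, a small pool or rapid loss after release could explain the reading. Otherwise, record bound IGF-II as undetermined, and switch to a proven displacer or assay the complex itself.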